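A bacterial sensor is supposed to stay dark until its target chemical arrives. I read that when its activator protein, BjaR, is made in bulk, the reporter comes on unprompted and the fold response collapses. Weakening the activator's translation restores the contrast, at the price of needing more chemical.

My other reading concerns forebrain organoids. Making the messenger cAMP in cilia should alter cell fate, while making it in the cytosol should be a negative control. With prolonged production, both work, possibly because the compartments are overrun. I see a common pattern, if no common mechanism: oversupply brings the control closer to the treatment.

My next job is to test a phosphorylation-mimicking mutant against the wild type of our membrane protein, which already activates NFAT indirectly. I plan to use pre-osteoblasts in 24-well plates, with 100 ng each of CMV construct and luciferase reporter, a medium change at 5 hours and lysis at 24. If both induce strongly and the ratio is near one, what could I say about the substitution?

My reference is also an active component made abundantly and for a long time, so it could creep up on the test sample. Wild type is my uninduced sensor, or my cytosolic cAMP. The ratio would read low, and I might dismiss a site that matters. I could claim only equal output at that dose and hour.

What the reading couldn't tell me is that, in these cells, variants some threefold apart can meet by 24 hours, probably at saturation, indirect signalling notwithstanding. I'll therefore lyse one plate at about 9 hours. On the 24-hour plate I'll step from 6 to 100 ng in doublings, making up the DNA with neutral plasmid. A more potent mutant should stand out early and at low doses, so I'll blot those conditions for equal protein and record each ratio with its time and dose.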